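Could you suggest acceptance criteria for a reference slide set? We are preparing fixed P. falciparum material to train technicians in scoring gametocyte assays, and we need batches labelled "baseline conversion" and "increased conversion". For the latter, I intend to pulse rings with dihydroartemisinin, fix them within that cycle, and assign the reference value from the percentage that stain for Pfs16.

Require proof of development before labelling a batch "increased conversion". Limited evidence indicates that this pulse can boost Pfs16 staining while gametocyte numbers show no increase, so check each batch. Keep treated and control portions in N-acetylglucosamine after dosing on day 0. Divide each portion's day-4 Giemsa gametocytaemia, scoring only plainly D-shaped or elongated cells, by its pre-rupture day-1 parasitaemia, and multiply by 100. Check gametocytaemia itself as well. Accept the label only if morphology or an independent reporter confirms the rise. Otherwise, the slides demonstrate marker positivity alone.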